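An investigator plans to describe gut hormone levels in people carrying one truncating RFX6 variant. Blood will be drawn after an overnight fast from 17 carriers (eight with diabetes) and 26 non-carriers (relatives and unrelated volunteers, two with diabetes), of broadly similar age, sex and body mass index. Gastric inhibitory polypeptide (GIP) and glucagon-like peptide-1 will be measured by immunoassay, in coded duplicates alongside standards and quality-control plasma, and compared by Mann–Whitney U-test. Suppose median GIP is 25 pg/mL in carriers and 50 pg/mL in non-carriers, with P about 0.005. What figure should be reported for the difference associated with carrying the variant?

An immunoassay converts antibody binding to concentration against a standard curve, and coded duplicates with quality-control plasma keep the measurements comparable between groups. The Mann–Whitney test compares ranks, so the effect is appropriately summarised using medians.

The imbalance worth considering is diabetes, present in 47% of carriers and 8% of non-carriers. To explain the result, diabetes or its treatment would have to lower fasting GIP substantially. In common forms of diabetes, however, fasting GIP is generally normal or somewhat raised, with the main defect lying in the response to it. The imbalance is therefore unlikely to produce a halving. Diabetes is also partly a consequence of the variant, and the question asks for the overall difference associated with carrying it. Age, sex and body mass index are already similar.

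The investigator should report that median fasting GIP was 25 pg/mL lower in carriers, or about 50% lower (25 versus 50 pg/mL; 17 carriers and 26 non-carriers; P ≈ 0.005), adding interquartile ranges and a confidence interval calculated from the individual values.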